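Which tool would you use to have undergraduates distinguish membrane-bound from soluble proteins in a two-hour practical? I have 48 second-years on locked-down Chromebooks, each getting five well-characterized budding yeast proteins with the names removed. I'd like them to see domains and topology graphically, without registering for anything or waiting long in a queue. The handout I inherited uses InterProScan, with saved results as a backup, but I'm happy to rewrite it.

I'd keep InterProScan. It runs in a browser without registration and draws domains, signal peptides and transmembrane predictions together. Queue time is the main risk, so I'd rewrite the handout around results you prepare beforehand.

1. Choose contrasting proteins, such as Pgk1 (cytosolic), Ste2 (seven helices), Pma1 (multipass pump), Wbp1 (single pass) and Kar2 (soluble in the ER). Kar2 teaches them that a hydrophobic signal peptide needn't be an anchor.
2. Run them a day or two ahead, labelled A to E, and check on a student Chromebook that the links open and the topology tracks show. Links expire, so save screenshots too. Check the inherited backups as well, since around 2013 the website could omit helices for exact UniProt matches. If Ste2 shows none today, change one residue in a loop and resubmit. If that restores them, give all five one conservative substitution away from termini, hydrophobic stretches and catalytic motifs.
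3. Have each pair submit one sequence and use your links for the rest, which cuts 240 jobs to 24.
4. Allow 20 minutes for the introduction, 60 for interpreting and sketching topologies, and 30 for discussion, leaving 10 spare.

Family matches will give away some identities, so award marks for the evidence behind each call.

For a more intuitive picture, add Protter, which draws a pasted sequence snaking through the membrane and needs no account. It also makes a good live fallback, although it won't identify domains from an anonymous sequence. DeepTMHMM is a useful second opinion for your answer key, but I wouldn't rely on its queue during class.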